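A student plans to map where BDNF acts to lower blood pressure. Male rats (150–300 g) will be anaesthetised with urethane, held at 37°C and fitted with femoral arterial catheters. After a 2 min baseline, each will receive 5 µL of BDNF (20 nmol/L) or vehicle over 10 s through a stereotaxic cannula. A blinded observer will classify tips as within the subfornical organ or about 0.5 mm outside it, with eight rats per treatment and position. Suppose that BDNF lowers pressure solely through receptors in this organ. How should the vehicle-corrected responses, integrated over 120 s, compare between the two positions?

I first want to know whether moving the tip by 0.5 mm changes which tissue receives BDNF. Five microlitres is 5 mm³, equivalent to a sphere about 1.1 mm in radius. Confined to the extracellular space, roughly a fifth of the tissue volume, it would reach nearer 1.8 mm. The rat subfornical organ is only about half a millimetre across and projects into the third ventricle. Delivered in 10 s, the fluid will be driven through tissue, up the cannula track and probably into the ventricle, bathing the organ from either position. To stay within a 0.5 mm radius, the injection would need to be roughly ten to fifty times smaller.

Could dilution or binding still protect the organ from an outside injection? The dose is only 100 fmol, and BDNF does stick to tissue, so I might see a somewhat smaller or later response. However, the organ lies well within the reach of bulk flow, and 20 nmol/L leaves room for considerable dilution while still activating TrkB. I wouldn't count on a clean separation.

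I also wonder about pressure changes caused by the bolus itself. These could be appreciable, but subtracting vehicle at each position should remove most of them. That subtraction cannot cancel the spread of BDNF to its receptors, because the vehicle has no equivalent effect. Likewise, blinded histology tells me where the tip was, but not where the protein went.

I therefore expect similar vehicle-corrected falls in pressure over 120 s at both positions, perhaps slightly weaker outside, even though the organ is the sole site of action. The student could wrongly conclude that BDNF acts diffusely. I would inject about 20–50 nL slowly through a fine glass pipette, re-establish an effective dose, check spread with labelled BDNF, and include more distant and intraventricular control injections.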